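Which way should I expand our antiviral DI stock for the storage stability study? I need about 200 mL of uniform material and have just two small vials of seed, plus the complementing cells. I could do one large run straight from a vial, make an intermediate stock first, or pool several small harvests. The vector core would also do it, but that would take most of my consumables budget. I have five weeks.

Make an intermediate stock from one vial, then use it for a single production run. That costs one extra passage, but leaves a vial in reserve and gives you enough titered seed to repeat a failed run.

- In week one, expand the cells and grow the intermediate in one or two T75 flasks, then freeze small aliquots.
- In week two, titer it and compare harvest times in a small pilot. For both passages, use your established MOI, or start around 0.01. High inputs favor additional defective species, but don't stretch the seed with very low ones. The cells supply the missing protein, so particles lacking the DI segment may then accumulate, weakening the stock despite a normal titer.
- In week three, infect about ten T175 flasks at 22 to 25 mL each. Harvest together at the pilot's plaque titer peak, then clarify and mix in one vessel before aliquoting.
- Use week four to check titer, deletion identity, antiviral activity at a low challenge MOI, sterility and lack of growth on non-complementing cells. Compare with the seed by RT-qPCR for DI copies relative to segments 5 and 8, if this is influenza. That leaves week five for a repeat.

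Going straight from a vial is reasonable if its titer is known, it covers the whole inoculum at that MOI and you have already worked at this scale. Pooling small harvests suits limited incubator space, but holding or refreezing them ages the material before the study starts. I'd pay the core only if your pilot fails.

Use identical tubes and fill volumes, measure time zero on the day you aliquot, and keep plenty of -80 °C reference tubes to run at every time point.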